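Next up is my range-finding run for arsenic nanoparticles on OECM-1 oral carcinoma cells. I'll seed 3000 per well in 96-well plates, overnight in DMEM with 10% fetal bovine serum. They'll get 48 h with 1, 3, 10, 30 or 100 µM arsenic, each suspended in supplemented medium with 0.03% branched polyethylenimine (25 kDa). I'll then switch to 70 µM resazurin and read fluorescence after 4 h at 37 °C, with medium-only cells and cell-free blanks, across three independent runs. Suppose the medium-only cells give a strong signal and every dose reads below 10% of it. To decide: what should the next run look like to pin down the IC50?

After a night in serum-containing medium, each cell is attached and sparsely surrounded. At dosing it meets both arsenic particles and 0.03% branched polyethylenimine, which is about 300 µg/mL. This polycation binds the negatively charged cell surface within minutes, disrupts membranes, and damages mitochondria over the following hours. The 25 kDa branched form typically halves viability at roughly 5 to 30 µg/mL, so the planned level is at least about ten times that, for 48 hours.

Serum and particles will bind some polymer, but they would need to neutralise nearly all of it. Even 100 µM arsenic is only 7.5 µg/mL, leaving a fortyfold excess of polymer by mass, and 10% serum is unlikely to protect against so much. Most cells will be dead or detached well before the resazurin arrives, and the medium change will remove loose ones. The medium-only cells never meet the polymer, so their strong signal cannot separate its effect from that of arsenic.

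The particles could conceivably have an IC50 well below 1 µM, but the constant polymer dose predicts the same flat result even if they are harmless. Lowering arsenic in the same vehicle would most likely give another dead plate.

The next run should therefore fix the vehicle first. Test polymer alone for 48 hours from about 0.1 to 300 µg/mL, and find a level that retains at least 90% of the control signal, probably around 1 µg/mL or a few at most. Remove free polymer from the particles by washing or ultrafiltration, or use a gentler dispersant, then recheck dispersion and arsenic content. Repeat a broad series, about 0.1 to 100 µM in half-log steps, normalised to matched vehicle controls, and narrow it only once a transition appears. The present data place no usable bound on the arsenic IC50.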